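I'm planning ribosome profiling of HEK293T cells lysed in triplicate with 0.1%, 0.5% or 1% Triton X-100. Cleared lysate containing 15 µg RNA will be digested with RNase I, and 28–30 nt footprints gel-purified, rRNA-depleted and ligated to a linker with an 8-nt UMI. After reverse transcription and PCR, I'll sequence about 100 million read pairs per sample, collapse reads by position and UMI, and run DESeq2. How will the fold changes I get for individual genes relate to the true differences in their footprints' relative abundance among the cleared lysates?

The step that could systematically compress fold changes is deduplication, because distinct molecules sharing a position and UMI are counted once. However, an 8-nt UMI offers 65,536 sequences at each position, so losses reach even a few percent only when several thousand molecules share one site. With roughly tens of millions of usable footprints, an abundant gene might contribute a hundred thousand, spread across hundreds of positions. Only exceptional peaks would be noticeably undercounted, with little effect on gene totals.

Ligation and size selection favour some footprints over others, but those preferences are shared across samples and largely cancel when you compare a gene with itself. The UMIs remove most PCR bias. If stronger detergent releases more membrane-associated ribosomes, that is a real difference among the cleared lysates, which is what you are measuring.

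Your fold changes should therefore track the true relative differences closely, without appreciable compression or inflation. DESeq2 will centre them on the typical gene, and they will be precise for well-covered genes and noisier for those with few counts.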